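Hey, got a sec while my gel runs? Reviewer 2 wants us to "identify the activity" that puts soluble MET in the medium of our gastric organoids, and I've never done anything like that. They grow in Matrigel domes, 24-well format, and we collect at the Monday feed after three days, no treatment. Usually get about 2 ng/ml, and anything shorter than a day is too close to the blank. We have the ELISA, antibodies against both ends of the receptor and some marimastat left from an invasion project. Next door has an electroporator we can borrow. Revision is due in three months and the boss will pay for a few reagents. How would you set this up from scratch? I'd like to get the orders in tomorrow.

Sure. I'd bet on ADAM10, with ADAM17 second, as both are known to shed MET. Order GI254023X (favors ADAM10), GW280264X (hits both), DAPT, 10 kDa spin concentrators, Cas9 protein, two or three guides per gene plus a control, and an antibody for each enzyme.

Spend the first fortnight shortening your collection. Over three days, MET can build up behind a partial block until release catches up, making the right inhibitor look useless. Pool four to six wells in minimal medium, concentrate about tenfold, and aim for four to six hours. Wash well first because domes can hold old soluble MET, and include a time-zero sample and a concentrated Matrigel-only blank. If that's still too faint, use 24 hours and lean more on the blots.

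Next, compare DMSO, 10 µM marimastat, 1 to 3 µM GI254023X and 3 µM GW280264X, pretreating for an hour, in three independent experiments. Normalize to cell number and blot medium and lysate with both antibodies. Shedding should give an ectodomain without the tail that stays soluble at 100,000 g, plus a tail fragment in the cells. A few hours of 10 µM DAPT helps preserve that fragment. A real hit lowers both products while full-length MET holds or rises.

Start the editing by week three, electroporating Cas9 and guides against ADAM10, ADAM17 and both, with 10 µM Y-27632 for recovery. The catch is that gastric organoids rely on Notch, which needs ADAM10, so assay pools at five to seven days and confirm protein loss instead of waiting for clones. If they collapse, use inducible knockdown, or do the genetics in a gastric cell line alongside your organoid inhibitor data.

Finish the knockouts even if fresh marimastat does nothing, since drugs of this kind may miss slow, unstimulated shedding that depends on ADAM17. If release also survives confirmed loss of both enzymes, try AEBSF, E-64d and a BACE inhibitor. Otherwise, a drop with two independent guides, ideally with matching inhibitor results, should satisfy Reviewer 2 and leave you a few weeks to write.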